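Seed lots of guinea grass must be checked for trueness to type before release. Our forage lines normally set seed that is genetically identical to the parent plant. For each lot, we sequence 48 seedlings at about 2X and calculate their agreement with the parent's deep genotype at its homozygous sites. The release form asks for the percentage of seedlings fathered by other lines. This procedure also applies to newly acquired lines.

1. Sequence one to three fresh libraries of each parent beside its seedlings at 2X, because some genotypes mismatch themselves enough to resemble hybrids.
2. Compare their scores with other parents' before sharing a pass mark. Identical ploidy, coverage and kit do not ensure identical error.
3. Give low-scoring lines a separate mark at their replicates' fifth percentile, adding libraries if the estimate is unstable. Seedlings scoring like those replicates show no sign of foreign pollen.
4. Hold any wholly failing lot until its parent's replicates are available, since it may be pure.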